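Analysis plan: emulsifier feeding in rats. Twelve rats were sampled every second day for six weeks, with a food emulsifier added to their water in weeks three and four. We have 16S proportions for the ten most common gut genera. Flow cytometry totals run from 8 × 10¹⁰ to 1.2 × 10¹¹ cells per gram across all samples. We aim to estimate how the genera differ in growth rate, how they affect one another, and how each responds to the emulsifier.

First, divide the totals by their overall mean and take the variance, because this decides whether growth rates can be interpreted. At values near or above 1, as can follow antibiotics, growth rates fitted to proportions may lose all agreement with those fitted to absolute abundances. Our totals span only a factor of 1.5, which puts the variance below 0.05. We will therefore run the standard log-ratio Lotka-Volterra analysis and report growth, interactions and emulsifier effects alike.

1. We will smooth the proportions as (p + ε)/(1 + Kε), with K = 10 and ε = 0.001.
2. Among genera present throughout, the one with the lowest variance of Δlog p/Δt will be the reference, D.
3. We will regress Δlog(pᵢ/p_D)/Δt on the preceding proportions and an emulsifier indicator. The intercept gives relative growth g, the proportion coefficients give interactions A, and the indicator coefficient gives the effect B. Each class will have its own ridge penalty, tuned by leaving out whole rats.
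4. We will re-express B by subtracting the coefficient of the genus steadiest during exposure.
5. As routine confirmation, we will multiply smoothed proportions by scaled totals and ridge-regress log-abundance changes per day on those abundances and the indicator. After subtracting D's parameters, we will correlate the fits separately for g, A and B. We expect reasonable agreement in all three, although that expectation rests on limited mouse evidence.
6. We will compare forecasts for held-out rats with a forecast of no change.

Every coefficient will be reported as a difference from its reference, so the sign of a weak effect will not be read as its absolute direction. We will make no claims about extinction or colonization, which log-ratios cannot represent, and will treat fitted interactions as hypotheses for experiments.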